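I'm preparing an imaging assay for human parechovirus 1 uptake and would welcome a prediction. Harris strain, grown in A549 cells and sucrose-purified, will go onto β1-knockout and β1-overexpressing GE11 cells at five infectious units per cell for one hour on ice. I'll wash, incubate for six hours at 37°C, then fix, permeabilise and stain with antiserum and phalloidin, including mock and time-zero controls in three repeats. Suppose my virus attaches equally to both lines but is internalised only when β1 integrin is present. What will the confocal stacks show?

The first consideration is whether enough virus binds to be seen. Picornavirus preparations commonly contain roughly hundreds to thousands of particles per infectious unit, so five units per cell could supply several hundred to several thousand particles. Even if only a few percent attach on ice, that leaves tens to hundreds per cell, which is unlikely to saturate receptors and should give modest punctate staining. Each capsid is about 30 nm across, so puncta will represent unresolved particles or clusters.

Timing matters more for interpretation. Endocytosis takes roughly 5–30 minutes, whereas six hours approaches a replication cycle. Incoming capsids may by then be concentrated in endosomes or partly degraded, and any productively infected cells may contain new capsid protein far exceeding the input. Both internal signals require entry, so new synthesis would strengthen the contrast, although brightness would no longer measure uptake. Losing the contrast would require nearly complete antigen clearance with no synthesis, which is less likely. Meanwhile, virus stranded on knockout cells has hours to detach, so that signal may fade.

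Confocal axial resolution, roughly 0.6–1 µm, cannot separate surface from interior at thin cell edges, but suffices in the cell body, which is several micrometres thick and outlined by cortical actin. Harris may differ from circulating strains, but that limits generalisation without affecting a prediction about this stock.

The stacks should therefore show similar surface puncta on both lines at time zero and only background in mocks. At six hours, β1-overexpressing cells should contain antigen inside the actin cortex, as cytoplasmic or perinuclear puncta and possibly brighter, diffuse staining where replication has begun. Knockout cells should show residual surface staining or little signal, with essentially empty interiors. An additional sample at 30–60 minutes would distinguish uptake itself from later amplification.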